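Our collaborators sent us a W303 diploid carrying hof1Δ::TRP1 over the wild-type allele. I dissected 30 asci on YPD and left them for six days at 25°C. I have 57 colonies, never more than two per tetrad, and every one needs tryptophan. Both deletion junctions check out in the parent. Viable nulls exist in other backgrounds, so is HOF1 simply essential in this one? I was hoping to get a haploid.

This pattern arises when the two spores that inherit a deletion cannot grow where you put them. It therefore reflects the plate as well as the gene. For W303 hof1Δ, 25°C is lethal on YPD but permits most spores to grow on synthetic glucose medium, for reasons that remain unknown. You should be able to get your haploid by changing plates.

For each litre, use 20 g glucose, 20 g agar, 6.7 g yeast nitrogen base with ammonium sulfate and a complete supplement mix covering adenine, histidine, leucine, uracil and tryptophan. Leave the tryptophan in, because you want the wild-type sisters for comparison. Digest as before, place the spores directly on this agar and incubate at 25°C for about four to seven days. Avoid 30°C, where the mutants fail even on synthetic plates.

Next, replicate to synthetic medium lacking tryptophan. The number of Trp-positive colonies divided by the number of Trp-negative colonies should be close to one.

From then on, keep the mutants off YPD, including overnight cultures. Promptly freeze several of the ordinary small isolates, since an unusually vigorous one may carry a suppressor.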